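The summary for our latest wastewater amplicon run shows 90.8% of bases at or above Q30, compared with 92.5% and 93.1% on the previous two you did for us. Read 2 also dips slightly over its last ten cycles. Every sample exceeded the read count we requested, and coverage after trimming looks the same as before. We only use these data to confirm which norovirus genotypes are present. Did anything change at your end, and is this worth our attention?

This isn't worth any action on your side, and you can use the data as usual. A drop of about two percentage points in Q30 is ordinary variation between runs, and 90.8% is still a good result for amplicons. Read 2 commonly tails off in its last cycles, and trimming deals with any poor bases there. With your read counts met and coverage unchanged, your norovirus genotype calls should be unaffected.

I can't tell from the summary alone whether anything changed here, but small differences in loading, reagent lot or the base diversity of the pool routinely produce a shift this size with no change in procedure. If you need it for your records, we can compare the logs for the three runs.

Keep your current trimming settings so the results stay comparable. There is no need to resequence. I'd only look into a future run if Q30 kept falling toward the kit's specification, or if you began losing noticeably more reads at trimming or pair merging.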